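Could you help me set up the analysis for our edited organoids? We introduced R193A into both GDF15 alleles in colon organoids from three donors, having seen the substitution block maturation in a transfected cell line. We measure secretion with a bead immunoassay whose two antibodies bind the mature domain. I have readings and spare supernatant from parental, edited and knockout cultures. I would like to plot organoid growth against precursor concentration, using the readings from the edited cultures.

Antibodies against the mature domain can detect both precursor and cleaved GDF15, so your readings do not identify the form present. Genotype cannot settle that either. R193A resists processing in SW480 yet gives mature-sized protein in Caco-2, and your organoids could resemble either.

First, separate each donor's supernatants by size under reducing conditions and detect the mature domain. Use the knockout to establish specificity and SW480 expressing wild type or R193A as a reference. Look for precursor around 35–40 kDa and mature protein around 12–15 kDa on a blot.

Next, divide mature signal by mature plus precursor signal, comparing edited with parental cultures for each donor. Precursor trapped in the matrix can raise this value.

Scan the entire protein for two arginines with two residues between them. Cutting at the unproven candidate at 209–212 would shorten mature GDF15 by under 2 kDa, so identify any persistent product by its N-terminus.

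Label your axis as precursor only for donors with negligible mature protein. For the others, revise the edit and validate again.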